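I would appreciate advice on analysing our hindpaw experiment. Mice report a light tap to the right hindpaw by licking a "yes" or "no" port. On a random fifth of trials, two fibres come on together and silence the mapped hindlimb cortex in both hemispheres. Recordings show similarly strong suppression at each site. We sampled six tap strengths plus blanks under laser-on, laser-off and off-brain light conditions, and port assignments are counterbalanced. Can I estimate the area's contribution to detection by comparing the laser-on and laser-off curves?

Yes, that is the right comparison for these data.

It becomes misleading when only one hemisphere is silenced. Reports can then lean toward "no" with contralateral silencing and toward "yes" with ipsilateral silencing, probably because competing downstream circuits are thrown out of balance. Your fibres suppress both sides together and about equally, so you have not introduced that one-sided imbalance. Proceed with the standard analysis.

1. Tabulate "yes" responses by mouse, condition and tap strength, keeping the blanks. Apply the same rule for excluding disengaged periods to all conditions.

2. For each mouse and condition, fit P(yes) = 1/(1 + exp(−(b0 + b1 × strength))), and plot the fit over the observed proportions.

3. Compare off-brain light with laser-off trials to establish whether the light alone affects responding.

4. Take the laser-on change in b1 as your measure of lost sensitivity. Support it with d′ = z(hit rate) − z(false-alarm rate) at each strength, where z is the inverse of the standard normal cumulative distribution.

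5. Report b0 and false alarms alongside it, as in any detection analysis. Labs have had mixed results on how silencing affects bias, so check whether these stay steady in your mice. If you quote threshold, −b0/b1, remember that it reflects both parameters.

6. Calculate the paired differences within mice and give their mean and confidence interval across mice. Show the two port assignments with different symbols so that any dependence on lick direction is visible.

The effect may be small, and a wide interval that includes zero would not show that the area is unnecessary. If the strongest taps are still detected normally, look in your recordings for activity that survives the light. State the conclusion for this passive detection task, since finer discrimination may depend on cortex differently.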